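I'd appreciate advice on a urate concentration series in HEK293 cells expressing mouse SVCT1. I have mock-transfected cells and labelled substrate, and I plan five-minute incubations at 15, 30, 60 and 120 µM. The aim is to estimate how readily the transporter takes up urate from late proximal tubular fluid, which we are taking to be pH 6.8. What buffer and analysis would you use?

Set the uptake buffer to pH 6.8, because that is the condition your question concerns. Acid reduces SVCT1 activity, so even measurements at pH 7.4 could overstate the uptake you want to estimate.

A urate series sometimes needs a different approach, when it must reach millimolar concentrations that dissolve poorly near neutrality. Mouse SVCT1 in these cells can maintain five-minute tracer uptake at pH 10, making alkaline buffer an option for that job. Your series ends at 120 µM and will dissolve as planned.

Use a sodium-containing saline buffered at pH 6.8, keep sodium equal across wells, and confirm that the pH holds during incubation. Run a short time course at the lowest and highest concentrations to check that five minutes falls within the linear period. Then measure all four concentrations in expressing and mock cells, normalise to protein, and subtract the mock values.

Divide each net rate by its urate concentration to obtain clearance. Report those rates and clearances at pH 6.8.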